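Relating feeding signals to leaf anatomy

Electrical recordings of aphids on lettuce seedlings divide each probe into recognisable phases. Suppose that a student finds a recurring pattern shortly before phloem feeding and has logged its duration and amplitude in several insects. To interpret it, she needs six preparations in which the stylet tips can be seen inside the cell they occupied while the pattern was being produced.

Pour liquid nitrogen onto the leaf's upper surface during the pattern, with the aphid hanging from the lower one. Although a stream aimed at the insect should freeze it sooner, it often displaces the aphid and withdraws the stylets that identify the cell. Even with the blade as a barrier, expect just one freeze in two or three to preserve their position. Six preparations therefore call for 12 to 18 attempts, plus a margin for dissection. Support comes from unquantified experience with small aphids on thin melon leaves, so check retention and preservation in thicker tissue.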